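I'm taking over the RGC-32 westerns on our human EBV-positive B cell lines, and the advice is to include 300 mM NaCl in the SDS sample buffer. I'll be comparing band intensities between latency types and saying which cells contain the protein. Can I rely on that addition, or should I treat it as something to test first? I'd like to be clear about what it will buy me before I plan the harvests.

Yes, I can rely on it to improve RGC-32 detection in these cells. It produces a faint band from latency I cells that otherwise look negative, and it increases the signal from latency III cells. Plain 4% SDS buffer could have me confusing a little protein with none. I don't need to prove that again before starting.

It hasn't been shown to recover every bit of the protein, so I'll present my measurements as relative band intensities. Nor will it make latency I cells look like strong expressers. They show very little RGC-32 even with salt, although their mRNA is abundant, and I shouldn't read a weak lane as a failure of the buffer.

For 10 mL, I'll combine 0.5 mL of 1 M Tris-HCl pH 6.8, 2 mL of 20% SDS, 1 mL of glycerol, 20 µL of 0.5 M EDTA, 100 µL of 1% bromophenol blue, 0.5 mL of β-mercaptoethanol and 0.6 mL of 5 M NaCl, then add water to volume. That gives 50 mM Tris, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% dye, 5% reducing agent and 300 mM salt.

At harvest, I'll collect matched cell numbers, resuspend them in matched volumes, and shear and heat the lysates together. Equal cell equivalents will go on one membrane, with a latency III line serving as the known expresser. I'll probe for a loading control and take intensities only from images without saturation. Before naming any new faint band as RGC-32, I'll make sure knockdown reduces it.

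Any inherited lysates made without salt will have to stay out of the comparison, because a buffer difference would look like an expression difference. I'll grow fresh cells from every line and lyse them all in the 300 mM NaCl recipe.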